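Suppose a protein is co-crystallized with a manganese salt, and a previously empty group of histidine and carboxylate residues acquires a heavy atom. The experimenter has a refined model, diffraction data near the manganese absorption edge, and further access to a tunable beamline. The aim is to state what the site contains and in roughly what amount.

A quick assignment to manganese can overstate its share, because contaminating zinc generally binds such residues more tightly.

To see why the data allow this, note that a peak averages all copies of the site. Each metal contributes its occupancy q times its anomalous scattering factor, giving A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn).

From 6.50 to 6.60 keV, manganese's f″ climbs from 0.5 to 3.9 while zinc's stays at 1.0. An equal mixture therefore goes from 0.75 to 2.45, a convincing threefold rise. The difference, 3.4q(Mn), contains no zinc term.

From 9.60 to 9.70 keV, manganese stays at 2.1 while zinc climbs from 0.5 to 3.9. This difference is 3.4q(Zn), the missing quantity.

It follows that you must collect both pairs, at low dose on one crystal, plus a pair for any other metal in a 12 keV emission spectrum. Using common phases and resolution, calculate A = f″(S) × site peak / mean sulfur peak, with f″(S) equal to 0.8 for the lower pair and 0.4 for the upper. Divide each jump by 3.4 for a rough occupancy. Name one metal only if adequate data show no competing jump.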